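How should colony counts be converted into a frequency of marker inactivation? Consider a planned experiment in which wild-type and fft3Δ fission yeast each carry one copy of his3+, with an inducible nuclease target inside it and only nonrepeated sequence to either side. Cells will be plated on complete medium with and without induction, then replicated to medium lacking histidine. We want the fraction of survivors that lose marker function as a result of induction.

Start by asking what can produce a negative colony. Where repeats flank a break, single-strand annealing (SSA) is one route. In fft3Δ carrying the HO reporter that deletes his3+ and rebuilds LEU2, most or all double negatives contain that product despite their phenotype. The SSA total there is S + fD, where S is the plate-scored SSA count, D is the double-negative count, and f is the fraction of sequenced double negatives with the SSA junction. That expression assumes a representative sample.

The present construct has no flanking repeats. SSA cannot repair it, so there is no hidden SSA term to estimate. The usual calculation follows from the counts.

First, let N be the number of induced colonies that transfer to a complete control replica, and let M be the number of those that fail without histidine. The observed negative fraction is m = M/N.

Second, calculate the same fraction for the uninduced culture and call it b. This represents marker loss that does not depend on induction.

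Third, let p be the probability that a survivor outside this background loses the marker through induction. A colony stays His+ only by escaping both kinds of loss, so 1 − m = (1 − b)(1 − p). This step assumes that background negatives make up the same share of survivors in both cultures.

Fourth, rearrange to obtain p = (m − b)/(1 − b). When background is negligible among the survivors, p is simply m. Keeping cultures under histidine selection until induction helps keep it low.

Fifth, calculate survival separately as induced plating efficiency divided by uninduced plating efficiency, because p describes only cells that formed colonies.

Finally, obtain both quantities from several independent cultures of each strain. Compare the strains on these plate-derived values, with no sequencing correction for SSA.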